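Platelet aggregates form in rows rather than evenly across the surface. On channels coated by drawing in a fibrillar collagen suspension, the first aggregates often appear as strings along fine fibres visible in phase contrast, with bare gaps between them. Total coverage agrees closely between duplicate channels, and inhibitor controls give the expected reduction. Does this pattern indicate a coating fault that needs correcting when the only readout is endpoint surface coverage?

No, that is the normal pattern on fibrillar collagen. Drawing the suspension into a channel tends to align the fibres with the flow, and platelets attach to those fibres and the von Willebrand factor they capture. The first aggregates therefore look like beads on a string, with bare surface between them. With close duplicates and the expected response to inhibitors, your coating is doing its job for an endpoint coverage assay.

Keep the method as it is, including collagen concentration, filling direction, filling speed and incubation time, since changing these could shift your baseline. Mix the stock gently before use, dilute it in the supplier's recommended buffer, and don't freeze or filter it. When you change lots, run old and new side by side with the same blood.

The pattern mainly matters when you sample the images, because a small field can land on a dense row or a gap. Take five or more fields at preset positions, at the same distances from the inlet and away from the side walls, and average them to give one value per channel. Use the same thresholding rule throughout, and overlay a few masks on the originals to check that thin strings are counted without the gaps being filled in. Include an inhibited sample in that check, as single platelets are the easiest to miss.

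I'd only revisit the coating if you start seeing large regions with no fibres, thick tangles, or duplicates drifting apart. Rounded bare patches usually mean a bubble, while tangles suggest poorly dispersed collagen. A quick look in phase contrast before adding blood will catch both and save you a sample.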